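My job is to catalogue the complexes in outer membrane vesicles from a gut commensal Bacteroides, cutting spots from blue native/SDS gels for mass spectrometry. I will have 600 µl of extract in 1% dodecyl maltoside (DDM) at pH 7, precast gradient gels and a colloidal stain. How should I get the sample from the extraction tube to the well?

Extraction brings the whole structure into solution, though I want only its proteins. When an unwanted component dissolves along with the wanted one, pelleting debris leaves the two together, and a perfectly clear sample may still separate poorly.

For vesicles, the suspected nuisance is lipid. If it spreads proteins along the native lane, every piece I cut will contain unrelated ones. I would get plenty of identifications but few aligned spots, and the catalogue would omit real complexes.

Since these extracts can smear despite clarification, I'll try an ultrafiltration wash, which can restore resolution. After a clearing spin I'll reserve 200 µl. Each remaining 200 µl gets 1.8 ml of cold native buffer containing 0.5% DDM and goes back to 200 µl on a 100 kDa regenerated cellulose filter, at about 3,000 × g with gentle mixing between short spins. One portion gets a second wash with 0.1% DDM.

Then I'll remeasure protein and, just before loading, add Coomassie G-250 to a quarter of the detergent concentration. Support for this is only qualitative, so I'll run equal amounts of all three and cut from the least-washed sample that gives tight, aligned spots.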